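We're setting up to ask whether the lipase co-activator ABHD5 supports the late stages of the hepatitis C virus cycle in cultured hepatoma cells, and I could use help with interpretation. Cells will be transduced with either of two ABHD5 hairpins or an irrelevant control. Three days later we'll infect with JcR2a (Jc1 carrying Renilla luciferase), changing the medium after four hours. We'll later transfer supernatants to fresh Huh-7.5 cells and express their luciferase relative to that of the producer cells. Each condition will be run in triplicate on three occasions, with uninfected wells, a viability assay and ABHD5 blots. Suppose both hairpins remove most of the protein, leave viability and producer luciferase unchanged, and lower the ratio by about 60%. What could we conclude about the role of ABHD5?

Producer luciferase reflects entry, translation and RNA replication, whereas the signal in fresh cells also requires the production of infectious particles. An unchanged producer signal with a 60% lower ratio therefore places the defect after replication. Agreement between two effective hairpins makes an off-target explanation unlikely, and normal viability argues against sick cells.

Could the luciferase insert create this dependence? It lengthens the genome and can lower titres, but the virus still assembles using Jc1's own proteins, and that handicap is shared by control and knockdown cells. The insert would have to create a specific need for a host lipase co-activator that the parental virus lacks. There is no good reason to expect that, particularly as HCV assembly normally depends on lipid droplets and lipoprotein metabolism.

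You could conclude that ABHD5 supports the late stages of the HCV cycle, namely the assembly or release of infectious particles, in these cells. Its depletion cuts infectious output to about 40% of control without detectably affecting entry or replication.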